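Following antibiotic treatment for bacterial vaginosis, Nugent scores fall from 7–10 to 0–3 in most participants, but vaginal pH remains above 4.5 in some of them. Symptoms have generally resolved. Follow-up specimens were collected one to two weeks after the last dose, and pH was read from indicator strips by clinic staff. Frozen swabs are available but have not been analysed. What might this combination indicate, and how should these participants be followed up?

The likeliest explanation is incomplete recovery dominated by Lactobacillus iners, which commonly follows metronidazole and acidifies less effectively than L. crispatus. Strip misreading, semen, blood or cervical mucus could also explain it. Less often, Enterococcus or Staphylococcus dominates, which can score 0 to 3 despite scarce lactobacilli. These participants need no retreatment for pH alone.

1. Repeat pH from the lateral vaginal wall with narrow-range strips or a meter, avoiding menses and 48 hours after sex. A normal result suggests a transient or measurement effect.
2. Test the frozen swabs by qPCR for L. iners, L. crispatus, Gardnerella and total bacteria, including normal-pH participants for comparison. This distinguishes L. iners dominance, sparse lactobacilli and residual BV organisms. If lactobacilli are scarce, add 16S sequencing and re-read the smears, recording rods and cocci separately.
3. Repeat pH and Nugent scoring at one and three months, treating symptomatic recurrence.
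4. If pH stays high, test for Trichomonas and consider low oestrogen or aerobic vaginitis.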